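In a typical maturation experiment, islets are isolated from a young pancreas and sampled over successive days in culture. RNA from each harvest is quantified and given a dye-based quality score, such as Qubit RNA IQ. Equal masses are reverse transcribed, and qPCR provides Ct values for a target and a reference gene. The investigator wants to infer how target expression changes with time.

Let a sample contain N copies of a transcript, of which a fraction f remains amplifiable. With fractional efficiency E, threshold is reached when Nf(1 + E)^Ct equals a constant. Damage therefore delays Ct by d cycles, where 1/f = (1 + E)^d.

Normalization yields the true ratio multiplied by f(target)/f(reference). Transcripts break down unequally, so this factor need not cancel. It can also shift with time as RNase-rich acinar cells disappear, imitating maturation.

We therefore need independent evidence that damage is slight and similar across harvests. Dye binding can remain high despite fragmentation, possibly because ribosomal fragments stay folded, although that explanation is untested. Electrophoresis measures fragment size directly.

It follows that every sample needs an electrophoretic RNA integrity number (RIN) before reverse transcription. Compare groups with similar values, preferably 7 or more, and exclude samples below 5. For neonatal pig islets, presume RIN near 2 to 3 on days 0 and 1, and start around day 3 if testing confirms this.

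Support for the dye's weakness is still narrow. Test it by plotting raw reference Ct against both scores, including severely damaged samples.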